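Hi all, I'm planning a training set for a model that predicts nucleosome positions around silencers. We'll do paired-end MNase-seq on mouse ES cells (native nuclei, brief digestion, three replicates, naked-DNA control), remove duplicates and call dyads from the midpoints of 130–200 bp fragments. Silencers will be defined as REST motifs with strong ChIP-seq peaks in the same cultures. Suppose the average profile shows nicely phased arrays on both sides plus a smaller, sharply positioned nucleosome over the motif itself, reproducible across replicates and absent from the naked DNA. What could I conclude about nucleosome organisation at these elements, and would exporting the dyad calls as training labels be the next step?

MNase cuts accessible DNA and spares whatever is shielded, without regard to the identity of the shielding protein. Native nuclei can retain tightly bound factors, and brief digestion preserves protected fragments that longer digestion would destroy. These sites were also selected for strong REST binding, so the motif is precisely where a large non-histone complex is expected.

REST alone covers a few tens of base pairs, which might seem to exclude it from a 130–200 bp window. However, it recruits bulky SIN3 and CoREST assemblies, and light digestion can leave adjacent DNA untrimmed. Size selection would keep the nucleosome-length portion of those fragments, and midpoint calling would assign each a dyad. A complex anchored to a motif could thus give a small, very sharp central peak without any histones, although labs differ on whether bound factors really yield fragments this long.

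The naked-DNA control argues against intrinsic cleavage preference, but deproteinisation removes REST and histones alike, so it cannot distinguish them. Duplicate removal and replication make amplification accidents unlikely, yet a REST footprint would reproduce just as well as a nucleosome.

The flanking arrays are more secure, because repeated peaks at nucleosomal spacing are hard to explain by one bound complex. They support phasing around REST sites, consistent with REST acting as a barrier. The central particle remains ambiguous. It could be a fragile nucleosome, or one present in cells where the site is unoccupied, but protection by the REST complex is at least as plausible. Exporting it risks teaching the model to place a nucleosome on a motif that actually displaces one, and held-out data with the same labels would reward the error.

The export should therefore wait for one check, a histone H3 immunoprecipitation from the same brief digest, sequenced alongside its input with the same size window. If motif-centred fragments are recovered about as efficiently as flanking nucleosomes, the central calls can be kept. If they are depleted while the flanks are recovered, the central peak should be treated as largely non-histone protection, and the training dyads called from the H3-bound fragments instead.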